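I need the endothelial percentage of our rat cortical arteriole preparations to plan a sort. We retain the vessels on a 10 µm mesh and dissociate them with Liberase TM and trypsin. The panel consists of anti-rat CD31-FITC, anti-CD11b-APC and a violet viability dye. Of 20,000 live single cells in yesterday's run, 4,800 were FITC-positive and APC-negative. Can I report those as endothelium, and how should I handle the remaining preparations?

Yes, you can report them as endothelium. Misidentification becomes a concern in these digests when the stain is Griffonia simplicifolia lectin, a mouse brain endothelial marker that can instead label smooth muscle in dissociated rat arterioles. Reports on that behavior are mixed, so anyone using the lectin should check it against CD31. Your FITC signal already comes from a CD31 antibody, and the ordinary analysis applies.

1. Prepare every sample consistently. Remove meninges and myelin, keep the retained arterioles apart from the filtrate, and hold digestion times constant, since these choices affect which cells you recover.
2. Set compensation with single-stained controls. Use fluorescence-minus-one controls to place the FITC and APC boundaries, so that background fluorescence is not counted as staining.
3. Exclude debris by scatter, select single cells by pulse area and height, and remove cells that take up the viability dye. The cells that remain form your denominator.
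4. Plot CD31 against CD11b and gate the CD31-positive, CD11b-negative population. This keeps microglia and perivascular macrophages out of the count. Check that the population separates clearly from the negative cells, as you would for any surface stain after enzyme treatment.
5. Multiply the gated count by 100 and divide by the number of live single cells. Yesterday's result is 100 × 4,800 ÷ 20,000, or 24%.
6. Apply the same gating to each independent preparation, and report the mean and spread as "CD31-positive, CD11b-negative endothelial cells (% of live single cells)". This describes the recovered suspension, since cell types may survive dissociation unequally.
7. Plan the sort by multiplying the total number of live single cells by the endothelial fraction. At 24%, a suspension of 500,000 contains about 120,000 endothelial cells before sorting losses.

You can use your present panel and the same gate for the sort itself.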